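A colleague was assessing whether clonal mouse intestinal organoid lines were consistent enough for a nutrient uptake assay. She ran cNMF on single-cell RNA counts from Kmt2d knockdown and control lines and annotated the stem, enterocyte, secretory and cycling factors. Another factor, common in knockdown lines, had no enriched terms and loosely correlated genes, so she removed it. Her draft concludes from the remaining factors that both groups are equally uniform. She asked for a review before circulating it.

The draft could certify lines as uniform after removing the very factor that records their heterogeneity. When cells switch on different stray genes, NMF can collect them in a factor with neither enrichment nor coherence. Restore it and test it as follows.

1. Fit both groups jointly and scale each cell's usages to total one. Check that the factor increases with knockdown and that baseline identity is captured elsewhere.

2. For every factor, select its 20 leading genes and the highest 5% of cells with nonzero usage. Draw up to 100 cells 200 times, recording median cell-cell and gene-gene Pearson correlations. The cycling factor offers a coherent benchmark.

3. Repeat the gene correlations in equally sampled usage bins. A variability axis remains incoherent in the highest bin.

4. In lines with at least 20 cells, measure dispersion as median distance to the line's centroid in 30 principal components. Take its Spearman correlation with median usage.

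5. Build the null, which matters most because NMF finds factors even in noise. Independently permute 1,500 variable genes plus the factor's top 50 across cells, and refit at the same rank for 30 shuffles. Score each null factor for cell similarity and correlation with the real dispersions. Use P = (1 + null values at least as extreme)/(1 + null factors), testing for low similarity and high correlation.

6. Recheck at matched depth and among knockdown lines alone. Check within cell types too, since an organoid's cell mixture affects dispersion.

7. Obtain single-cell ATAC data and correlate every factor's line-level usage with median entropy across cells at well-detected regulatory peaks. A positive association specific to this factor would support it.

8. Judge replication by these behaviors, as the genes may change.

Agreement justifies "signature-poor axis of transcriptional variability." A factor that follows quality is technical, and anything else stays unresolved. Existing support is limited to one regulator in pancreatic cancer lines, so the organoids must supply their own evidence.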